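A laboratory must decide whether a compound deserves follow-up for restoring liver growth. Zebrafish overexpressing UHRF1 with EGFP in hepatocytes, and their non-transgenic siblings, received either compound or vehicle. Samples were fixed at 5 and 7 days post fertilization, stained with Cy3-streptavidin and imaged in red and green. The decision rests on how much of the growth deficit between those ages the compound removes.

A quick calculation from red outlines could mistake restored staining for restored growth, or miss a real rescue in unstained livers.

Let A be the true projected area and f the fraction with detectable endogenous biotin. Streptavidin gives C = fA, so apparent growth is

ln(C7/C5) = ln(A7/A5) + ln(f7/f5).

In siblings, f stays near one and the last term disappears. In untreated UHRF1 livers, f approaches zero by day 7, so that term dominates. Subtracting sibling growth cannot cancel it, and discarding blank larvae may discard the group.

Transgenics therefore need an outline independent of f, which their EGFP area, E, supplies. On day 5, trace both channels independently and compute d = ln(E/C). Require exp(mean d) and its confidence interval to lie near one, relative to the rescue sought, without a size trend. Failing that, use sections.

Now calculate g = ln(mean day 7 area / mean day 5 area), using E for all transgenics and C for siblings. The deficit is sibling g minus transgenic g, and rescue is its reduction under treatment. Because E = A is assumed on day 7, check some livers anatomically.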